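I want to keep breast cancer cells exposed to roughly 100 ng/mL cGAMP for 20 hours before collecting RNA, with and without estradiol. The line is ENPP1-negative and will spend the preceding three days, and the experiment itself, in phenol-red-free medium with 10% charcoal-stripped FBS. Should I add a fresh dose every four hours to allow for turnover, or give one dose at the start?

Topping up corrects for a loss, so ask whether that loss is known for the material you are using or only for its untreated counterpart. Removing one set of components from a biological mixture can have unadvertised effects on others. If a breakdown activity has gone too, each replacement dose simply piles onto the last.

Your serum was stripped to remove hormones, while the turnover you have in mind comes from ENPP1 in ordinary FBS. Without that turnover, five additions would approach 500 ng/mL, and you would ascribe the resulting expression changes to a steady 100.

I would dose once. Stripped FBS can lack cGAMP-hydrolyzing activity despite keeping most of its protein, and with ENPP1-negative cells, most of the dose should still be there next morning.

Nobody has established why, or whether all stripped products behave this way, so test your bottle first. Incubate 100 ng/mL cGAMP in cell-free medium and compare zero and 20 hours by ELISA, diluting both 1:50 for a 2 ng/mL midpoint. If recovery is poor, change lots. If it is close to complete, use the single dose with no protective inhibitor.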